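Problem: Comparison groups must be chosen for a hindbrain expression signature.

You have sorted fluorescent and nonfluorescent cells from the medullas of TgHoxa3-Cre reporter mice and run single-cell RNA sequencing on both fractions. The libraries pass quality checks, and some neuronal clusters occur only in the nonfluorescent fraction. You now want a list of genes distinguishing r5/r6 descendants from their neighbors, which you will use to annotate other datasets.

The nonfluorescent fraction from this line includes caudal r6 descendants, because TgHoxa3-Cre recombination covers r5 and only the front of r6. Using that fraction as the outside group can hide real r6 genes or list them as markers of other segments. Every later annotation would inherit the error.

To correct the groups, sort equivalent tissue from MafB-Cre mice, whose labeling covers r6 completely, and from Egr2-Cre mice, using one reporter throughout. The domain edges have had little independent checking, so first compare them near E11.5, with the Egr2-Cre r5 stripe as your landmark.

Estimate each cluster's labeled proportion per animal, correcting for how heavily each sorted fraction was sampled. Three positive drivers indicate r5. Positivity restricted to MafB-Cre and TgHoxa3-Cre indicates rostral r6, and MafB-Cre by itself suggests caudal r6. Remove microglia and check neurons for late Cre expression. Build the outside group from clusters negative with the verified MafB-Cre line, then run differential expression.

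If new sorts are impossible, call the result an r5 and rostral r6 signature.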